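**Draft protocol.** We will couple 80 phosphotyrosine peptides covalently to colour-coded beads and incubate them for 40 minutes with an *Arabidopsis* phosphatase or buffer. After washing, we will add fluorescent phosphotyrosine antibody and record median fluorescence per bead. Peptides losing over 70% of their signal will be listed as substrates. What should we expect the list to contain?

**Comments.** Losing beads during washes is little threat, since fluorescence is measured per bead. More important, the reference lacks the entire agent, although only one of its abilities interests us. Such comparisons sweep incidental effects into the result. Flies tested for attraction to light-driven neuron activation can prefer the light even when no neurons are targeted, for unknown reasons, making neutral neurons seem attractive.

Here, protein clinging to a bead could exclude antibody and make an intact peptide seem a substrate. On arrays, an inactive mutant can even outscore active enzyme in hits, with the cause unresolved. For beads this is a suspicion, but expect candidates that may include false positives, since reduced staining does not demonstrate dephosphorylation. To find out:

1. Add a catalytic mutant at the same concentration. Follow up shared hits, which could include trapped substrates.
2. Stain treated beads with an antibody against the phosphatase to detect retained protein.
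3. Incubate enzyme with soluble top hits, a random non-hit and a known substrate. Stop samples at several times with 1% trifluoroacetic acid, and require product on HPLC before listing any substrate.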